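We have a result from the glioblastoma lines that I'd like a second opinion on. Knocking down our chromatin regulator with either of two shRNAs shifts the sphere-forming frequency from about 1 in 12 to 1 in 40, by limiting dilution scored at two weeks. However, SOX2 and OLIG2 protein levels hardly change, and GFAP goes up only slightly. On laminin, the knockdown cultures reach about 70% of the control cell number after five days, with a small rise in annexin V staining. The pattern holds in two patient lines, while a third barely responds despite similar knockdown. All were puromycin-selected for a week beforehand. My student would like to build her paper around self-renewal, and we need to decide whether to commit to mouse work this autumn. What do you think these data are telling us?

My reading is that the knockdown reduces growth and survival, and you haven't yet shown a specific effect on self-renewal. Two hairpins in two lines make the phenotype credible, but sphere assays also demand that isolated cells survive and divide enough to be scored. A 30% deficit at five days compounds to roughly 60 to 65% by two weeks, which could leave many spheres below your cutoff. Stable SOX2 and OLIG2, with little GFAP, argue against much differentiation, although bulk protein could hide a subpopulation.

I'd spend six to eight weeks on the following, in this order.

- Repeat the limiting dilution, scoring at two, three and four weeks and recording diameters. If the frequencies converge, the cells are mainly slower. If they don't, small clones could still be going unscored. To check, dissociate low-dose wells from both arms separately onto laminin, including those without spheres, and compare the fraction yielding colonies separately from colonies per positive well. Add EdU and early cleaved caspase-3 measurements to separate division from death.
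- Replate equal numbers of viable cells for secondary and tertiary limiting dilutions, analysed with ELDA. A widening deficit supports self-renewal loss, provided the negative wells aren't hiding small clones that can regrow. Confirm that knockdown persists, because escapers can mimic recovery.
- Try a transient, inducible knockdown, then plate once the protein has returned. A lasting defect would be your best evidence for a change in cell state, and this also avoids the selection week, during which the most affected cells may have disappeared.
- Rescue with an shRNA-resistant cDNA, or confirm by CRISPRi, and stain for SOX2 and OLIG2 at the single-cell level.

Keep the third line in the paper. It argues against general hairpin toxicity and suggests a context-dependent requirement, though three lines can't tell you which context.

I'd prepare the mouse approvals now but commit only after the rescue and replating results. If the defect is durable, do an orthotopic limiting dilution, with three or four doses and five or six mice per dose per arm, since smaller tumours at one dose wouldn't establish self-renewal. If it isn't, your student still has a good paper on a growth and survival dependency, best tested by inducing knockdown in established tumours.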